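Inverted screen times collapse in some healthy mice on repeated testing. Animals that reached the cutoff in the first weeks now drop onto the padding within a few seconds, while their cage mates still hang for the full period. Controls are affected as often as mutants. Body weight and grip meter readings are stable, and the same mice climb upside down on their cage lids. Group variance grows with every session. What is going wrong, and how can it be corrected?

The mice have most likely learned that letting go is harmless and ends the trial. Stable grip readings and normal lid climbing argue strongly against weakness.

1. Raise the screen to about 40 to 50 cm, keeping the padding, so that dropping is less inviting. Rapid recovery of hang times confirms the explanation.
2. Return mice to the screen immediately after an early drop, so that falling no longer earns a trip home.
3. Allow all animals up to three attempts and score the best.
4. Test only every two to four weeks to limit relearning.

Apply the changes to every group, and flag the affected sessions rather than excluding individual mice. If deliberate dropping persists, use grip strength for this cohort and start the next on the revised protocol.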